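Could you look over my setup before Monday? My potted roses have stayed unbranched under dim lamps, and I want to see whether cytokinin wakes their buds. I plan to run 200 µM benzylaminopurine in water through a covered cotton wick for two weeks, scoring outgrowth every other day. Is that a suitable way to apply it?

Concentrated sugar, at 300 mM or more, can crystallize on covered wicks, which is why it is fed through a cut leaf stalk instead. Your solution contains only a micromolar hormone, so go ahead with the wick.

Thread it through a 0.5 mm hole about 5 mm below the target node, keep it covered, and top up the reservoir as needed. Give control plants identical wicks carrying the same solution without hormone, including any solvent from your stock. Then compare the proportions of buds that grow out.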